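How much does a sensible filter throw away? I've been reading about Gene Ontology, the hierarchy of gene function labels. Deleting every "non-plant" term with its descendants removes real plant biology, because some broad terms were defined around animals while their descendants are used for plants.

Then there is FTMap, which finds drug pockets by counting clusters of simulated probes. Its cutoff from soluble proteins rejects real pockets in membrane receptors, probably in part because other sites draw probes away. Both filters mistake a trait of familiar examples for a requirement.

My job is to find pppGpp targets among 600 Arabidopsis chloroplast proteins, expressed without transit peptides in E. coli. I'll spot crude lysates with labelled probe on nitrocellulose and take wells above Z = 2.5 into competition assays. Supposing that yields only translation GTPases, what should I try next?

My requirement is that a binder stand out from its plate. Selective binders could be my lost plant terms, and GTP-binding proteins resemble the rival pockets, though they would probably interfere by raising background and spread. I might wrongly decide that chloroplasts have no selective targets. That is only a suspicion, extended from limited evidence on other libraries.

Neither reading supplies the remedy, which is particular to this assay: unlabelled GTP can bring hidden binders above the cutoff. I'll first check that 100 µM lowers empty-vector and GTPase signals while leaving a known selective binder distinct, and titrate if it doesn't. Then I'll rescreen all 600 with GTP, rejects included. I'll score that pass separately, keep wells above 2.5 in either condition, and test the newcomers as purified proteins.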